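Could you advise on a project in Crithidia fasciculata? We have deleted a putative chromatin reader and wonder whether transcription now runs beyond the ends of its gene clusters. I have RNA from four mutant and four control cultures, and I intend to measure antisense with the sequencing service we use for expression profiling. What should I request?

Request paired stranded libraries from each culture, one using oligo(dT) selection and one using rRNA depletion with random priming. In T. brucei, selection exposes local antisense peaks after base J loss, whereas depletion exposes the widespread increase after H4v loss. Each largely misses the other defect, and depletion carries 10–100 times the baseline antisense. These patterns may not hold in Crithidia, so compare your controls between preparations to measure that background. Then compare mutant with control within each preparation, per million mapped reads, examining cluster ends and whole clusters separately.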